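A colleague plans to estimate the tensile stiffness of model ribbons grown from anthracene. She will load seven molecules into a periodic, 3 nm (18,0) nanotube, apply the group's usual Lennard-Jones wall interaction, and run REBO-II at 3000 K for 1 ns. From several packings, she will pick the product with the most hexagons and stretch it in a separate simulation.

Her stiffness values will come from whatever object the hot run leaves behind. With default parameters, that object is incompletely fused because hydrogen remains bound. For the growth stage, she should lift only the attractive C–H exponent, from 1.4344 to 1.54 Å⁻¹. There is little room above that before clumps or cages can form, and her ranking could select a cage. She should therefore also require a small mean distance of guest atoms from their best-fit plane. I recommend tuning by 0.01, down for clumping or curling and up for hydrogen-rich remnants, and stretching only flat ribbons.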